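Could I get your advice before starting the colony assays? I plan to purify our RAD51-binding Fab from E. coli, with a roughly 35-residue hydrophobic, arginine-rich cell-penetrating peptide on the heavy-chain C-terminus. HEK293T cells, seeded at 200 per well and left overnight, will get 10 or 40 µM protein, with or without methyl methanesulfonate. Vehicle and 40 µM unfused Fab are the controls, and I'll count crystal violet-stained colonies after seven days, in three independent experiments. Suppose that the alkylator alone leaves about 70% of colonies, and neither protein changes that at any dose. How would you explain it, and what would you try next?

With 70% survival, you have plenty of room to see sensitisation, so I'd ask where the chain from medium to nuclear RAD51 breaks. Could the peptide be blocking the binding site? That seems unlikely. The heavy-chain C-terminus is at the opposite end of the Fab from the binding loops, roughly 7 nm away, and tags there are usually well tolerated. A flexible tail would have to fold back and stay bound to compete with the antigen.

Delivery is a much bigger hurdle. Arginine-rich peptides bring protein onto membranes and into endosomes readily, but usually only a small fraction escapes. A roughly 50 kDa Fab must then survive the cytosol, reach the nucleus and occupy enough of an abundant protein while the damaged DNA is being replicated. Even 40 µM outside could leave very little where it counts. The unfused Fab should barely enter, so its lack of effect is expected.

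My leading explanation would therefore be that too little Fab reaches RAD51, although colony counts alone can't establish that. Next, I'd image labelled fusion in live cells, looking for endosomal puncta versus diffuse nuclear signal. Then I'd electroporate the unfused Fab, confirm entry, and measure damage-induced RAD51 foci and colony survival, with RAD51 knockdown as a positive control. If direct delivery sensitises the cells, work on endosomal escape. If only knockdown does, look at whether the Fab inhibits RAD51 inside cells.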